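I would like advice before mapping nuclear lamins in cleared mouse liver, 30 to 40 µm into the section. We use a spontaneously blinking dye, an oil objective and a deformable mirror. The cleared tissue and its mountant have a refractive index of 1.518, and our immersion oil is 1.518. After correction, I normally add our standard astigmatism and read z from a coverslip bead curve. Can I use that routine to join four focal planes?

Yes, use your routine. Astigmatism needs to increase with depth when an index mismatch builds up spherical aberration, whose uncorrected higher orders make spots too round. Your tissue and oil have the same index, so that mismatch term vanishes even at 40 µm.

Optimize the mirror at each site, add the standard astigmatism and record four overlapping planes. As usual, confirm that spots stretch in perpendicular directions on either side of focus. Assign z from your bead curve, correct drift and merge, checking that the lamina coincides in the overlaps.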